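One or two lipid molecules in every hundred are PI3P in a customary recipe for artificial vesicles. That suits HOPS, a yeast protein complex that ties membranes together. Its relative CORVET looks inactive on the same vesicles, yet works when PI3P reaches about ten in a hundred, in a suitable lipid background. Conditions ample for one subject can make a more demanding one seem incapable.

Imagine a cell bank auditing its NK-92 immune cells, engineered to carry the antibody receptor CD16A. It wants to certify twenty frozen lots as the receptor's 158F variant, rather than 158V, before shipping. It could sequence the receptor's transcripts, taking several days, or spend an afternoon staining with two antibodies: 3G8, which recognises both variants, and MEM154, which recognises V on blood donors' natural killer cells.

The quicker route treats silence as proof, under conditions established elsewhere. Wherever signal depends on having enough of something, silence may only mean a short supply. Donor cells are the undemanding HOPS of this story, and the engineered cells are its CORVET. A V lot could stay dim and be shipped with an F certificate.

This is a real hazard: MEM154 can stain V-bearing NK-92 weakly even when 3G8 stains them clearly and donor controls behave perfectly. The probable reason is that they display roughly ten to a hundred times less receptor.

A biochemist can enrich a vesicle recipe, but an auditor must take cells as they come. The bank should therefore sequence cDNA from each lot, covering positions 48 and 158, with unmodified NK-92 and a reaction without reverse transcriptase as controls. It should use 3G8 to certify surface expression, and sequence to certify F.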